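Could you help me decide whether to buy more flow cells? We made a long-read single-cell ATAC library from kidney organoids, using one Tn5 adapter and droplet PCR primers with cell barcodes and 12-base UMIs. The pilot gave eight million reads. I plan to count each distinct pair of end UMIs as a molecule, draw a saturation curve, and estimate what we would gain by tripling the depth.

Change the counting unit before drawing that curve. Your pairs are mostly one UMI read twice. Single-adapter strands have complementary ends and probably fold back to copy their own tags. At 2% error, only 0.98^24, or 62%, of those pairs agree exactly, so counting distinct pairs turns errors into new molecules and exaggerates the value of more sequencing.

1. Put both tags in one orientation, reconcile the cell barcodes, and set aside unresolved conflicts.
2. Identify matching UMIs with an edit-distance limit that rarely admits pairs shuffled within cells. Correct only those against each other. Roughly four-fifths may match, though that figure has a narrow basis, so measure it in your pilot.
3. Retain these normal products along with unmatched and single-barcode reads.
4. Define a fragment by cell barcode and insertion coordinates. Even corrected UMIs could overcount if fragments were primed repeatedly, so inspect how many occur per duplicate group.
5. Subsample reads, deduplicate each subsample, and plot unique fragments per cell against depth.

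Buy more flow cells if that curve is still climbing usefully.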